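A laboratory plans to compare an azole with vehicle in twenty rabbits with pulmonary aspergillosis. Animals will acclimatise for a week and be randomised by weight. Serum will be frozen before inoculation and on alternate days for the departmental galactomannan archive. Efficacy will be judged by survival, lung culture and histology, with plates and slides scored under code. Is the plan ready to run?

Scorer bias is the obvious concern, but the coding deals with it.

More interesting is that starting samples go unread while subjects are committed. This is costly wherever the outcome measure can be high beforehand, since unusable subjects are discovered too late to replace. Some healthy rabbits have persistently raised serum galactomannan, of unknown origin, so a study that measures response by that marker must read it before allocation.

Here, however, no conclusion rests on serum. A high background index does not directly affect survival, colony counts or tissue sections, and such a rabbit still supplies all three endpoints. The plan is ready. Randomise by weight, bank the sera, and compare the groups as proposed.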